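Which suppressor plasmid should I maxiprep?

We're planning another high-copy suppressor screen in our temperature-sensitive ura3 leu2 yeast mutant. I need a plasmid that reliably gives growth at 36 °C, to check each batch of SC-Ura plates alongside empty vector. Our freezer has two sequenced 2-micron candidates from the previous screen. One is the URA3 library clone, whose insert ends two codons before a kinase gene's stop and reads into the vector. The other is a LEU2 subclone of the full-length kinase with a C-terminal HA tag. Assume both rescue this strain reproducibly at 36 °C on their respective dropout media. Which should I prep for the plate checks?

Start with what the control has to do on those particular plates. Your strain is ura3, so it needs a plasmid-borne URA3 to grow on SC-Ura at any temperature. The LEU2 subclone may look like the tidier construct, but cells carrying it alone would still be uracil auxotrophs, and a perfectly good batch would appear to fail. Its rescue on SC-Leu doesn't transfer. You could cotransform an empty URA3 vector, but that adds a second plasmid without telling you anything more about the medium.

The library clone's odd ending is the obvious reason to hesitate. Losing the last two residues and picking up a vector-encoded tail could affect a kinase's stability, localisation or regulation. That would matter if you were drawing conclusions about the native protein. Here you only need growth at 36 °C, and this exact sequenced construct reproducibly gives it in this strain. For the same reason, it doesn't matter whether something else on the insert contributes to suppression. The HA-tagged version doesn't have a native C terminus either.

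Copy number does vary between cells with 2-micron plasmids, and plasmid-free cells arise, so colony sizes may be uneven. But SC-Ura maintains selection, and that variation is already included in the rescue you've seen. It also makes the clone a fair stand-in for the hits you hope to recover from a URA3 high-copy library.

Could a suppressor be so robust that it passes a poor batch? It can't promise that every weak hit will grow, but no single positive control could. Paired with empty vector, it answers the practical questions of whether the plates support rescued cells and whether the unrescued mutant stays suppressed in growth at the restrictive temperature.

Maxiprep the URA3 library clone and use it as it is, alongside your empty vector. I'm very confident in that choice, and there is no need to repair the junction or move the full-length gene.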